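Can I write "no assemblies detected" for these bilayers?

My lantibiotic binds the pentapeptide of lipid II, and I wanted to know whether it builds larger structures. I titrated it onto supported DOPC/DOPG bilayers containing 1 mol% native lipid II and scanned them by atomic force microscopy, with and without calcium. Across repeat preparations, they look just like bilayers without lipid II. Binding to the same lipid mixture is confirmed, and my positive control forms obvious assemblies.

Yes, that reading is sound. Stem-binding ligands can give misleading negatives when lipid II carries a dye on its lysine, because the dye may interfere with binding or assembly. You used native lipid II, so that cause is absent and there is no label to move. Your controls also show that the peptide binds and that your imaging can reveal assemblies. Report that none were detected, giving the membrane composition, calcium levels, peptide concentrations and incubation time. Keep the claim to those conditions and to structures your instrument can resolve.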